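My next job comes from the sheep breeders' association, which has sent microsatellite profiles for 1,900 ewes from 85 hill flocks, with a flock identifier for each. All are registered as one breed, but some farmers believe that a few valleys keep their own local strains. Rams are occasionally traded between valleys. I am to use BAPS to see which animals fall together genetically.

What would justify telling the farmers that I found no valley strains? Agreement among runs would not be enough. BAPS uses the cap on cluster number when building its first partition, and with nearly two thousand ewes a low cap can leave a rare, barely divergent strain submerged every time.

The flock labels give me a test. Sorting 85 flocks is much easier than sorting 1,900 sheep, so I'll do that first and write down the best logML, the log marginal likelihood. Holding animals, markers and model constant, I know that a ewe-by-ewe solution at least that good exists.

Most of my computing time should go on finding it. I'll replicate at caps of perhaps 100, 300, 500 and 800, treating those as trial values. If logML stalls beneath the flock figure, I keep going. Once it reaches that figure and no longer climbs, I can stop. Seeding a run with the flock partition is also worthwhile if my installation allows it. Even the winner may not be the global best, and a small cluster could simply be one ram's daughters.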